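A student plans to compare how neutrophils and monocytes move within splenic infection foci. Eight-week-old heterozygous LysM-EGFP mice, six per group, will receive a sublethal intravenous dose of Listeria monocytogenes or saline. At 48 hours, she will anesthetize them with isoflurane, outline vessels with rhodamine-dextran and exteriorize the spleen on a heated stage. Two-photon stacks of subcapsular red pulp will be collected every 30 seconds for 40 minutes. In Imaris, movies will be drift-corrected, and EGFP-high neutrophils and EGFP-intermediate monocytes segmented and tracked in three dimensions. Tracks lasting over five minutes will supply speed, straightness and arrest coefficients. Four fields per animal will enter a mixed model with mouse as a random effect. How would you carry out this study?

Imagine we finish with stable movies, quiet saline controls and a convincing difference between the two cell types. What could still make it wrong? Breathing motion and cooling can distort speeds, but drift correction and the heated stage address them, and both populations share the same conditions. At roughly 10 to 20 µm per minute, a fast neutrophil moves about a cell diameter or less between stacks, which is workable outside the most crowded areas.

Location deserves a thought, because much of the Listeria burden moves into white pulp, largely beyond our imaging depth. Foci can also form in subcapsular red pulp, however, so this limits the scope of the conclusion without defeating the study.

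The harder problem is how each track gets its name. Neutrophils are generally brighter than monocytes in LysM-EGFP mice, but brightness in a stack also depends on depth, overlying blood and neighboring cells. The spleen absorbs and scatters strongly, so a deeper neutrophil can look like a shallow monocyte. By 48 hours, infection also recruits immature neutrophils and activates monocytes, which may narrow the gap, while some resident macrophages express the reporter too.

Those errors can be tied to movement. Stationary macrophages would make the monocytes look arrested, dim neutrophils would make them look fast, and clustered monocytes could be scored as bright, stalled neutrophils. Saline animals lack these dense foci, so they cannot reveal the problem. Flow cytometry could show two clean peaks without telling us which imaged cell was which.

I am fairly confident that misclassification is the main risk, so I would run the study with one change, which is to identify monocytes with a second reporter. We can use LysM-EGFP mice also heterozygous for CCR2-RFP, moving the vascular tracer to far-red to free that channel. We would then score double-positive cells as monocyte-lineage cells and EGFP-bright, RFP-negative cells as neutrophils, keeping the tracking and analysis as planned.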